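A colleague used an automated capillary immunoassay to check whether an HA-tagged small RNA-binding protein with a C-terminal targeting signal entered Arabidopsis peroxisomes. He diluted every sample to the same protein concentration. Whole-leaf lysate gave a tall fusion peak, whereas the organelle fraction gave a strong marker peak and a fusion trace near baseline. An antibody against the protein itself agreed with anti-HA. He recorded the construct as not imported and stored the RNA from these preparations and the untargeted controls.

The verdict goes beyond the measurement. Like a conventional blot, the capillary instrument reports protein present at harvest. HA-tagged proteins can be scarce in plant peroxisomes despite efficient cargo delivery and strong expression in the leaf. Agreement between the antibodies argues against simple clipping of the tag, but leaves open degradation or export after entry. Neither mechanism is established, and few fusions have been examined.

The stored RNA can provide the better test. He should assay a small RNA that the protein is known to bind, comparing targeted and untargeted preparations made in parallel from fresh leaves. Both lines must have that RNA in whole-leaf samples and yield similar amounts of peroxisomal marker. If biological replicates show it in the organelles only with targeting, he should record import as supported.

He should also give the fusion separate capillaries, titrate the peroxisomal input above that used for the marker within the instrument's working range, and report both concentrations. If neither cargo nor fusion is detected, the correct entry is "import unproven."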